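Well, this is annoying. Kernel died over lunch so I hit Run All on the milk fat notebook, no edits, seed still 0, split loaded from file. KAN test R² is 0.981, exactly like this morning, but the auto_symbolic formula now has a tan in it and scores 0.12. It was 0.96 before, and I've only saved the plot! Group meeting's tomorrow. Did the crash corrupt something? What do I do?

Corruption is very unlikely, given the unchanged KAN score. Even with the same seed and network score, auto_symbolic can give a good formula on one run and a useless one on the next. Probably tiny numerical differences flipped it between nearly tied functions, and it picked a tan that blows up on some samples. This morning's cells having run twice or out of order could also do it.

Before running anything else, copy the whole folder. Rerunning may never bring back the old formula, so look for it in .ipynb_checkpoints or your editor's or cloud drive's history. Check pykan's model folder too, though Run All may have overwritten it.

Otherwise, rebuild the spline model and pass the whole training set through it, since conversion uses the latest cached activations. Then call auto_symbolic with lib=['x','x^2','x^3','tanh'], adding exp if needed. Train another 20 to 50 LBFGS steps with lamb=0 to refit the constants. Repeat this about six times, saving each formula as text, with its checkpoint, straight away. Check each one's R² against the spline model's predictions, which should be near 1.

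If your saved plot shows the edge curves, use it to guide fix_symbolic. Should the score stay low, convert one edge at a time using suggest_symbolic to find the culprit. Choose on validation data, then score the exported formula on the test set once. You have a good chance of getting near 0.96, though perhaps with different terms.

Give it an hour or two, and show the spread across runs tomorrow. If it's still misbehaving, present the KAN's 0.981, which did reproduce, and show the plot as preliminary, explaining that the formula extraction isn't stable yet. Later, try a KAN with Chebyshev edge functions, which is already a formula and needs no conversion.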